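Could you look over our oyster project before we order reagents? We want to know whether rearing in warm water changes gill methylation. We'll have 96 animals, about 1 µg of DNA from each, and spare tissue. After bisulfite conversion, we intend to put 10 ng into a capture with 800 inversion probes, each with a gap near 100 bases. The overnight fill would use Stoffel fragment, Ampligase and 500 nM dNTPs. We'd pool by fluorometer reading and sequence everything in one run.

Going straight to the full run could give you healthy fluorometer readings and very little oyster sequence. Empty probe circles add to library concentration, and in this chemistry 500 nM dNTPs can yield a lower proportion of filled reads than 5–50 nM. Your 10 ng input would also cut the best insert fraction by over half. The dNTP effect isn't consistent from one lab to another, so I would test it on the spare tissue first.

1. Make one pool of converted gill DNA. Set up six tubes, each holding 100 ng of it and 25 pM of each probe in 16 µL of 0.85× Ampligase buffer.
2. Heat at 98 °C for 3 minutes and 85 °C for 30 minutes. Anneal at 54 °C and then 50 °C, for an hour each.
3. Add preheated mix to make 25 µL, with 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. Give two tubes 50 nM dNTPs, which is my default, two 5 nM and two your planned 500 nM.
4. Hold at 50 °C for the full 16 hours.
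5. Purify with 1.8× AMPure beads, remove linear DNA with exonucleases I and III, and then run the PCR and sequence.
6. Mark reads as empty when the arms are fewer than five bases apart. Using the same number of reads per library, compare insert fraction, unique on-target molecules and targets covered.

Use a low level if it performs best, but keep 500 nM if it is equally good. A gain confined to insert fraction is a reason to try size selection, while poor results throughout call for new probes.

Budget for missing targets, since even a good capture may leave around half of an unbalanced panel below 20 reads. Then run all 96 oysters at the chosen level, or at 50 nM if you can't fit in the pilot.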